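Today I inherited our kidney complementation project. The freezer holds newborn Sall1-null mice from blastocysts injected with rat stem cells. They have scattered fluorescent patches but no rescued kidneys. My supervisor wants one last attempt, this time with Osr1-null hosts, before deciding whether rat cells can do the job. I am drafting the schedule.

Those newborns cannot settle it, because I am only seeing survivors. The rat contribution needed for rescue, about 30–40% of tail cells, appears incompatible with life past E14.5. Changing hosts while keeping the old endpoint could therefore fail again.

My essential change is harvesting at E13.5. I will genotype everything and set kidney number against tail chimerism measured by flow. That threshold has slim support, so I will see where kidneys start appearing in our nulls. If all fall short of 30–40%, absence proves nothing. Further differentiation can happen in organ culture.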